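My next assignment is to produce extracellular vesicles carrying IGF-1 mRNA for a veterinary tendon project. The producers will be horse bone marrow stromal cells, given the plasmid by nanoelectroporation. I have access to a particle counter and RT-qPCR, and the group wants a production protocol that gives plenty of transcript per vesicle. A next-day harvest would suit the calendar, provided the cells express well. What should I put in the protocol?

I should measure vesicle mRNA in 4 h fractions over the first day and build the harvest around its peak. In nanoelectroporated human adipose-derived mesenchymal stem cells, vesicle mRNA peaks at about 8 h and falls rapidly, while cellular mRNA stays high and particle release peaks later. Good expression can therefore conceal poor loading. The timing is untested for horse marrow cells and this transcript, so I'll assume neither that same peak nor a long delay before export.

First, I'll put the cells into medium made with exosome-depleted serum immediately after poration, so that the earliest vesicles are kept.

Second, I'll remove and replace all the medium at 4, 8, 12, 16, 20 and 24 h, keeping the six fractions apart. Sampling one accumulating pool would blur early and late vesicles together.

Third, I'll clear each fraction at 2000×g for 30 min and purify them all identically, by tangential flow filtration and size exclusion at 4 °C.

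Fourth, I'll count the particles in each. That locates the release peak, but it won't tell me about cargo, since poration alone can cause a surge.

Fifth, I'll extract the vesicle RNA, treat it with DNase, and run RT-qPCR for IGF-1 alongside reactions without reverse transcriptase. Those controls should be blank or nearly so. A substantial signal means leftover plasmid, and I'll repeat the digestion before using that sample.

Finally, I'll plot total transcript, particle number and transcript per particle for each interval. Fractions with many particles and little transcript are the ones that would dilute my product.

The protocol will specify the consecutive intervals that cover the vesicle mRNA peak, extended through the release peak if those vesicles still carry IGF-1 mRNA. I'll end collection there, however strongly the cells are still expressing.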